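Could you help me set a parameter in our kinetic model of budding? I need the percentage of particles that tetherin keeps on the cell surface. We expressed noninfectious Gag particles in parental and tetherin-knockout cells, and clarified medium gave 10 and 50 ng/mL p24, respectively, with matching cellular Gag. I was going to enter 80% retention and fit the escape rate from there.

Leave out the 80%, because these readings cannot give a retention percentage. Most of the parental p24 may lie outside particles, so your fivefold difference could be twentyfold or more in particles, making your fitted escape rate severalfold too high.

Centrifuge equal volumes at 23,000 g for three hours, confirm that pellet plus supernatant antigen recovers the input, and fit relative release to the knockout-to-parental pellet ratio, corrected for cellular Gag. This check matters because findings elsewhere are inconsistent. Meanwhile, treat fivefold only as the likely minimum effect.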